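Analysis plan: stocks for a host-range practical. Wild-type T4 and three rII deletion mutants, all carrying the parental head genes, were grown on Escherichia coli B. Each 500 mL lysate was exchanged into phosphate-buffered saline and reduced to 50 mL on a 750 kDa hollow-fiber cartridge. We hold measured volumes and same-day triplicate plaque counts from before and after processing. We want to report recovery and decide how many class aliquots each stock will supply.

The deletions lie in rII, which contributes no capsid protein, so all four strains have wild-type heads. A shared filtration process becomes doubtful when the head is altered, particularly in gp24 bypass strains that also lack Hoc. Those particles can be retained by the membrane yet lose infectivity, and they default to size exclusion until piloted. Our strains have both proteins, so the common process stands and no separate purification route is needed.

The analysis will proceed as usual.

1. Calculate each titer as the mean plaque count divided by the product of plated volume and dilution, with the dilution expressed as a fraction.
2. Multiply each titer by the measured stock volume to obtain total plaque-forming units.
3. Divide the final total by the starting total, and report this recovery with the variation among replicate plates.
4. Divide the final total by the amount required per class aliquot, rounding down.

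Stocks will be refrigerated and titered again shortly before the practical. Further batches will use the same cartridge settings.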